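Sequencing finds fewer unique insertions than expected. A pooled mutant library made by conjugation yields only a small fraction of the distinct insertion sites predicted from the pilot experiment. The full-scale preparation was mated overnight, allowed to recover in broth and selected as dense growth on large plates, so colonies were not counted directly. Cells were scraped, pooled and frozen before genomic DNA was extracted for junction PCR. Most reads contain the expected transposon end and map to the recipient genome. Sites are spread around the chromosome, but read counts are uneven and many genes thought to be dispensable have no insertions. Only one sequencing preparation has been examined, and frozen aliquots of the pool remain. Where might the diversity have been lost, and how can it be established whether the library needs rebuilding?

Most likely there were fewer independent mutants than predicted, with overnight mating, broth recovery and crowded plates amplifying siblings. A junction PCR bottleneck looks similar, so exclude that before rebuilding.

- Extract two frozen aliquots and prepare each independently, using more DNA (about 1 µg), fewer cycles and ideally UMIs.
- Subsample the existing reads. If site counts are still climbing, ignoring singletons, sequence deeper.
- Compare preparations at equal depth. Many new sites implicate the preparation, whereas the same limited set implicates the pool.
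- Patch 100 colonies from the pool onto selective agar and check some by PCR, since dense plating can shelter nonmutants.

If the pool is poor, rebuild from several independent, shorter matings with minimal recovery, plating for separate colonies and counting dilutions alongside. Check recipient survival against a donor-free control, since excess donors can kill by repeated mating. If it is low, reduce donors or, for RP4 delivery, test a transposon carrying the entry-exclusion gene trbK.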